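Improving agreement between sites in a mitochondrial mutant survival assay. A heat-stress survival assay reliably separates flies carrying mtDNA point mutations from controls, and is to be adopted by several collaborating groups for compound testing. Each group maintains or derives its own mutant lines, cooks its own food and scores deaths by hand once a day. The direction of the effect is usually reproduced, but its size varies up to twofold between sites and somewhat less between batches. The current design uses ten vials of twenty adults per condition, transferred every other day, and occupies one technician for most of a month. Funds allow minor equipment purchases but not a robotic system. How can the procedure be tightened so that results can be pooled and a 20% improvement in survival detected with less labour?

I would standardise the flies and the heat exposure first, then replace the month of scoring with a short, automatically recorded assay. Independently derived lines are probably the largest source of disagreement, with temperature and food close behind. To check, have every site test one centrally reared batch alongside its own flies. If the shared flies agree, the problem lies in stocks or rearing.

Distribute one mutant and control pair from the same maternal lineage, backcrossed through females into the same nuclear background, with heteroplasmy and Wolbachia status verified, and refresh it from the source periodically. Any group deriving its own lines should use that maternal donor too, since backcrossing leaves mtDNA differences in place and an otherwise harmless variant can mask a mutation. For example, CoI T300I is lethal at 29°C with leucine at CoIII residue 109, but essentially healthy with the more common proline. How often other alleles behave this way is unknown, so if a line stays unusually mild under shared conditions, compare its whole mtDNA coding sequence with the source before pooling its results.

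Use one recipe with centrally purchased yeast, fixed egg density, and one sex aged three to five days, allowing two days after carbon dioxide. Put a calibrated temperature and humidity logger among the vials, since half a degree can shift survival appreciably.

Next, pilot a temperature, around 36 to 37°C, that kills over several hours, after a fixed period of compound feeding. Record with an inexpensive time-lapse camera, or an activity monitor if affordable, taking the last movement as the endpoint. Acute heat may test different biology, so confirm that it preserves the genotype difference and any known rescue. If it does not, retain chronic stress at a temperature giving a mutant median of about a week, photograph vials several times daily, and stop once the medians are reached.

Treat the vial as the replicate. With a between-vial coefficient of variation of 10%, about six vials per arm give 80% power to detect a 20% increase in survival time, while 15% requires ten to twelve. Ten to fifteen flies per vial is usually enough. Spread these over three independent batches, randomise positions, code the treatments, and revise the numbers from your pilot.

Every batch should include vehicle-treated mutants and wild-type controls, with acceptance limits agreed beforehand. Pool log ratios of treated to concurrent vehicle survival in a mixed model allowing for site, batch and site-specific treatment effects, and confirm only the hits in the original assay and an independent line from the same maternal donor.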